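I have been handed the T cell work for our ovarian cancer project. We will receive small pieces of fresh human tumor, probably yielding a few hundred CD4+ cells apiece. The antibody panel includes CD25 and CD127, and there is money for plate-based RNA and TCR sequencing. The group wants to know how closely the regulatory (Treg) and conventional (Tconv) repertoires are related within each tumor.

What catches my eye is that we would be using CD127 to assign lineage inside a tumor. In breast tumors, CD25+CD127+ cells can resemble activated Tregs and share many clones with them. A blood-style gate calls them Tconv, turning sharing between Treg-like cells into apparent sharing between lineages. Dropping them would hide a possible intermediate. The evidence is thin and comes from another cancer, so I must test it here.

First, I will index-sort all CD4+ T cells, linking each cell's staining to its RNA and receptor. I will keep three groups: CD25-negative with any CD127 level, CD25+CD127-low, and CD25+CD127+.

Next comes the deciding comparison, made within each tumor. If the double-positive cells are Treg-like, FOXP3, CTLA4, CCR8, LAYN and TNFRSF9 should distinguish them from Tconv, though perhaps not from Tregs. IL7R should be present but below Tconv levels. High CD40LG, TCF7 and ANXA1 without the Treg program would persuade me that they are conventional. I will look cell by cell, since an average could conceal a mixture.

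I will also inspect the CD127-low gate for cells with little FOXP3 and abundant CXCL13, PDCD1 and IFNG, and mark those as uncertain.

For each patient, I will calculate all three pairwise Morisita–Horn similarities, 2Σ(pq)/(Σp² + Σq²), with p and q being a clone's frequencies in the two groups. I will list clones found in all three, and sum the within-Treg frequencies of clones shared with each other group. Merged groups will appear only in a sensitivity analysis.

Finally, I will compare sharing with measured sort impurity, since 1–3% contamination can explain very lopsided clones. Whatever sharing remains will show common ancestry, without proving suppression or a direction of conversion.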